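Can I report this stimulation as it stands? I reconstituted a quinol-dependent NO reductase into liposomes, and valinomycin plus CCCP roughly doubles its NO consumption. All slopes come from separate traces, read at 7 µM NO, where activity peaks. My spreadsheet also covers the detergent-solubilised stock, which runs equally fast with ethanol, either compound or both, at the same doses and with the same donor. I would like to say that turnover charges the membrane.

Your detergent-solubilised stock keeps its full rate with both compounds, and that is the detail that matters. Valinomycin causes trouble when it directly inhibits a quinol-dependent NO reductase, cancelling some or all of the acceleration from uncoupling. That would appear as a lower rate in detergent, where no gradient can form, and you would then switch to a harmless protonophore alone. Your enzyme shows no such loss. You also read every slope at the same low NO concentration, so substrate inhibition is not skewing the comparison.

Go ahead with the ordinary calculation. Divide the rate with valinomycin plus CCCP by the rate without them, and report a respiratory control ratio of about 2. It needs no correction.

This supports electrogenic turnover, subject to the usual check that the donor system is not creating the gradient. The stimulation should persist with a second donor system and be absent with a non-electrogenic cytochrome c-dependent NO reductase under matched conditions. Keep your claim to electrogenicity, since the ratio establishes neither proton pumping nor a proton pathway.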